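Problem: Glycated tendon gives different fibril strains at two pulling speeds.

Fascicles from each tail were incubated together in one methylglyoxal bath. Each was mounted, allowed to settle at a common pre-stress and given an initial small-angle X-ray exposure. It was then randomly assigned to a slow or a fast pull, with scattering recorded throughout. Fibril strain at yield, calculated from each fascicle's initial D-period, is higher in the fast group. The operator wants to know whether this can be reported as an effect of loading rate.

Diagnosis: Percentage strain is an appropriate measure here. It becomes misleading when the factor being compared also changes the starting period, D₀. For example, concentrated methylglyoxal can leave D₀ 1–2 nm below that of untreated tendon, a large share of the native extension to yield. The treated fibrils then show extra strain simply by starting shorter, and the comparison has to rest on absolute D and stiffness in MPa/nm.

In this experiment, both groups had the same incubation, and speed was assigned at random after D₀ was recorded. Any shortening is common to both, and pulling speed cannot have moved the reference.

Action: Complete the usual analysis.

1. Tabulate D₀ for each group as part of the sample description.

2. Identify tissue yield in the same way at both speeds, for example with a 0.2% strain offset, and select the corresponding scattering frame.

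3. Examine the peak in that frame. Beyond yield, glycated tendon can separate into loaded and relaxing fibril populations. Describe any split peak with two Gaussians, since a single period would represent neither population.

4. Calculate each fascicle's yield strain as (D_yield − D₀)/D₀, and multiply by 100 for a percentage.

5. If a modulus is wanted, take the maximum slope of smoothed fibril stress against fractional fibril strain. Provided the matrix bears negligible load, fibril stress is tissue stress divided by fibril area fraction, about 0.74 for rat-tail tendon.

6. Compare speeds in a model that includes incubation batch, and report the strain difference with its confidence interval.

If that interval supports an increase, report that fibrils in this glycated tissue extend further before tissue yield when pulled faster. No baseline adjustment is needed.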